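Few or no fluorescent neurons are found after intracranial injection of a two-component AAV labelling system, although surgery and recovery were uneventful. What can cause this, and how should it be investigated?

The likeliest cause is too little of the recombinase driver virus, or dilution of both components together. A cell must receive both, so diluting the whole mixture tenfold can cut labelling roughly a hundredfold. Keep the reporter concentrated, typically 10^12 to 10^13 genome copies per ml, and test the driver at tenfold steps. In Flpe/tTA Supernova systems, labelling starts from leaky Flpe expression, which varies by cell type, so a borrowed recipe may supply far too little. With PHP.eB, start at driver:reporter genome ratios of 1:10,000 to 1:1,000 for CA1, 1:300 for cortex and 1:30 for Purkinje cells. These are rough guides, so bracket them with your own stocks. Cre drivers can label more densely.

Next comes failed delivery through a blocked pipette, reflux or entry into a ventricle. Watch the meniscus move, inject at about 50 nl per minute and wait five to ten minutes before withdrawing. Expression may also simply be early or faint, so allow three to four weeks and avoid prolonged fixation. Finally, consider virus weakened by repeated thawing or dilute storage, or an unsuitable serotype or promoter. Use fresh aliquots, confirm that the recombinase matches the reporter, and exclude doxycycline in the diet for Tet-off systems.

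Start with the existing brains by finding the track and immunostaining serial sections around it. Cells revealed by staining indicate weak expression, while a few bright cells suggest underdosing.

If nothing appears, inject two mice with the reporter, concentrated driver and a constitutive virus of another colour. No marker suggests failed delivery or poor tropism, both colours implicate the original dose or injection, and marker alone implicates the pair. In that case, test the reporter with a proven recombinase virus and replace whichever component fails.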